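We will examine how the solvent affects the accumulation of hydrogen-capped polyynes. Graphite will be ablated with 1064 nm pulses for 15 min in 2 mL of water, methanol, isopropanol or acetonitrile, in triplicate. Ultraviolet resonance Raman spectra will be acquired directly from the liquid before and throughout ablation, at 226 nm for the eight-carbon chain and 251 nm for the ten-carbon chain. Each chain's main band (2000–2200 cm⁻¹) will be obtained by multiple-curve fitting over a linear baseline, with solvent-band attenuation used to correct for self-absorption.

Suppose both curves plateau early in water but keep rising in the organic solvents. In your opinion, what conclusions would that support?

Let's follow an eight-carbon chain from the moment it leaves the plume. It enters a liquid containing other chain lengths, hydrocarbons and carbon particles, so can we still pick it out? At 226 nm it is strongly resonant, as the ten-carbon chain is at 251 nm, giving each an advantage of orders of magnitude over non-resonant material. Most byproducts have no band at 2000–2200 cm⁻¹, and neighbouring polyynes are shifted by tens of wavenumbers, which fitting can separate. Acetonitrile's nitrile band lies near 2250 cm⁻¹ and appears in our starting spectrum. An interferent would need both comparable intensity and nearly the same frequency, so swamping is unlikely.

As the minutes pass, our chain is increasingly shaded by other products, which could make a rising concentration look flat. However, the solvent band is attenuated along the same path, and we correct with it. Some mismatch remains because the bands lie at different wavelengths, but shading should be strongest in the more productive organic solvents, so it is a poor explanation for a plateau only in water.

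Our chain also stays in just 2 mL, repeatedly meeting the ablation zone, reactive fragments and ultraviolet light. It may be oxidised or cross-linked, and we count only the survivors. The probe illuminates a small volume and is probably a minor contributor, which we can check by shuttering it between readings.

We can therefore conclude that both chains reach an early limit to net accumulation in water, while the organic solvents sustain accumulation over 15 minutes under these conditions. That fits organic solvents supplying carbon and hydrogen, and water giving poorer formation and more oxidative loss. The curves alone do not tell us whether production slows in water or destruction catches up with it, so the mechanism remains an interpretation.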